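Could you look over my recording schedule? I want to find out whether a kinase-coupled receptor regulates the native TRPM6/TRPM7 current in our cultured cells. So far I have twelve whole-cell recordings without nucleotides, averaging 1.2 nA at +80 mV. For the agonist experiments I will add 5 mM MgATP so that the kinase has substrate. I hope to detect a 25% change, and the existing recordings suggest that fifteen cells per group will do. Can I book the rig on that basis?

A quick calculation from those recordings would overestimate your control current about threefold and could overstate your power. Although overexpressed heteromers are reported to ignore MgATP, native TRPM6 merely raises the IC50 from around 1.5 to 3.2 mM. Here is what I would do.

First, predict the plateau with I = I0 / (1 + ([MgATP]/3.2)^1.8), using mM. Your I0 of 1.2 nA becomes roughly 0.37 nA at 5 mM, so the change you seek shrinks from 300 pA to about 90 pA, while leak and noise remain.

Second, try 2 mM instead, which should leave about 0.84 nA. Include a positive control for signalling, since the curve cannot tell you how much ATP your kinase needs.

Third, alternate that solution with the nucleotide-free one at equal free Mg2+, reading +80 mV after about 400 seconds. The constants describe mouse trophoblast stem cells, so titrate MgATP and refit if your ratio disagrees.

Finally, recalculate group sizes from the mean and variance in the chosen solution, and then book the rig.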